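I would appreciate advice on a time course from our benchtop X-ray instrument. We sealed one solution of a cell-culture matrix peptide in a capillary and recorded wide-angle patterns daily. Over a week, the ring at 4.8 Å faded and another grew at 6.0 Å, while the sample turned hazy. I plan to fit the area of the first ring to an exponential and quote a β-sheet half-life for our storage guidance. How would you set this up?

Establish whether the sheets are disappearing before you fit anything. That ring reports on a particular lattice, and fibrils that repack can lose it while remaining β-sheets. Your half-life might therefore describe a rearrangement. The new ring could be the separation of stacked sheets, which need not fall within the conventional 8–12 Å.

Prepare one trifluoroacetate-free stock in D₂O at your working concentration and acidity, and split it between scattering and infrared so that the counterion also matches. Measure both on the same days, since a fresh spectrum says little about a week-old capillary. Follow the narrow amide I band near 1620 cm⁻¹. Image early and late aliquots by cryo-electron microscopy, and collect small-angle data to look for thicker fibrils.

If the band stays strong and fibrils persist, report conversion to differently packed β-sheets and label your rate accordingly. If the band fades as well, sheet loss is supported and other conformations deserve attention. Offer stacking only as a possibility, because the evidence for that assignment is indirect and testing it requires diffraction from aligned fibrils.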